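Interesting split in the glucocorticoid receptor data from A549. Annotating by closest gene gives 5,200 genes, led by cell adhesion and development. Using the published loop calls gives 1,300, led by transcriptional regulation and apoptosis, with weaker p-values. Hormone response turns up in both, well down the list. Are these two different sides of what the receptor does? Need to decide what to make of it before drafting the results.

Probably not. The split is more likely to come from the two annotation methods than from two functions of the receptor.

Closest-gene assignment favours genes with large loci and long intergenic flanks, which collect peaks by chance. Adhesion and developmental genes are the classic examples. It also misses targets beyond intervening genes. Loop calls favour active, well-connected promoters and miss short-range contacts, which could explain transcriptional regulation. The weaker p-values are expected with a quarter as many genes. GR does affect adhesion and apoptosis, but these rankings alone don't show that.

Before drafting, I would do the following:

1. Correct for locus size by running the peaks through ChIP-Enrich, Poly-Enrich or GREAT's region-based binomial test. If adhesion and development fade, length bias explains them.
2. Retest the loop list against only expressed genes with a promoter at any loop anchor, since only those could have been selected. Check whether the loops came from hormone-treated A549, and add promoter-bound genes if they were left out, widening the background to match.
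3. Pass random regions through both pipelines, ideally 100 to 1,000 sets of A549 open chromatin sites matched for number, width and TSS distance. Terms that score equally well there aren't specific to GR. This is the most direct test of your question.
4. Compare both lists with dexamethasone RNA-seq in A549, which ENCODE has as a time course. Use genes changing within about one to four hours at FDR below 0.05, and check that PER1, FKBP5, TSC22D3 and DUSP1 are recovered.

The low rank of hormone response isn't worrying, because the term is broad and many binding sites have no measurable effect on expression. Its appearance under both methods is reassuring.

Build the results around genes that are both bound and responsive, with one bias-corrected enrichment analysis. For that, use loop targets for distal peaks that have them and the closest gene for all other peaks, since loop calls are incomplete and dropping unlinked peaks loses real signal. Keep the two separate annotations as sensitivity checks. I would only describe two programmes if both survive the controls and contain hormone-responsive genes.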